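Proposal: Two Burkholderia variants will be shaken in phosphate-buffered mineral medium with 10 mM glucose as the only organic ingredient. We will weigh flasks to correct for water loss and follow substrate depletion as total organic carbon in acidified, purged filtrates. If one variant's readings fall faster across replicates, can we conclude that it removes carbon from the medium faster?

Review: Evaporation is the obvious concern in shaken flasks, and the weighing deals with it.

I also considered whether depletion is being given too narrow a meaning. In hydroponics, manganese lost from solution overstates plant uptake because much never reaches the plants. Similarly, Burkholderia with no annotated glucose dehydrogenase can turn glucose into gluconate, so a glucose assay reports carbon gone while it remains dissolved.

That error requires a product that the measurement cannot see. A total organic carbon analyser counts gluconate's six carbons just as it counts those of glucose, so conversion alone leaves the reading unchanged. A faster fall would indeed mean faster net removal of dissolved organic carbon. I support running the comparison as written.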